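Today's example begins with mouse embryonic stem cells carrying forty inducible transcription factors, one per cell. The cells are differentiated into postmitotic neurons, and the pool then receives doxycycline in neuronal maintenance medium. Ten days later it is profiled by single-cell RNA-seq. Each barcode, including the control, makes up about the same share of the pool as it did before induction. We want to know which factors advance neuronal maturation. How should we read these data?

First, ask whether waiting could have removed the interesting cells. That happens when you induce factors in stem cells growing in serum plus LIF. Potent factors change expression within a day, and their cells then divide slowly or die while the undifferentiated cells keep multiplying. In that setting you harvest at about 24 hours, because even three days can cost you strong hits.

Now look at our pool. These neurons had stopped dividing before induction, so none could outgrow the others. The steady barcode shares confirm that selective death has not thinned any factor either. Maturation takes time, and day 10 is a sensible point at which to measure it.

So we proceed with the ordinary analysis. Assign cells to factors by barcode, and set aside the induced factors' own genes. Score each cell for a maturation gene set, compare each factor with the controls, and correct for multiple testing. Check that the changes point toward a more mature state, report the cell counts, and take the leading factors forward to functional assays.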